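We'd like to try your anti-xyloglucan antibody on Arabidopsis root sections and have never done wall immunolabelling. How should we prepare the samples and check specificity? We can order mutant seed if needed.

I'd start with resin sections of seedling roots, using the xxt1 xxt2 double mutant as your negative control, since it has no detectable xyloglucan. Order it from ABRC or NASC now and grow it beside Col-0.

Fix 5 mm root tips from five- to seven-day-old seedlings in 4% formaldehyde in 50 mM PIPES, pH 6.9, for two hours, with a brief vacuum. Wash, dehydrate through ethanol, infiltrate with LR White over two days, and polymerise at 55 to 60 °C in sealed gelatin capsules, as oxygen prevents setting. Setting the roots in a little agarose before dehydration makes them much easier to orient. Cut 1 µm sections onto coated slides. Without an ultramicrotome, use 50 to 100 µm vibratome sections in 5% agarose, which are quicker but show less detail.

Block with 3% BSA in PBS for 30 minutes, then apply primary for one to two hours. Try 1:10 and 1:50 for hybridoma supernatant, or 1 to 10 µg/mL for purified antibody. Wash three times and add fluorescent secondary at 1:200 for an hour, matching its species and isotype carefully (LM antibodies are rat, CCRC are mouse). Wash again, counterstain with Calcofluor White and mount in antifade.

Pectin can mask xyloglucan, so weak labelling needn't mean absence. Pretreat a parallel set with 0.1 M sodium carbonate for two hours, then pectate lyase at about 10 µg/mL in CAPS buffer, pH 10, with 2 mM calcium chloride for two hours. The alkali also removes acetyl groups, so keep untreated sections for comparison.

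For specificity, put mutant and wild type on the same slide and image with identical settings. Include a no-primary control, because xylem autofluoresces. While you wait for seed, check that xyloglucanase pretreatment, or preincubating the antibody with 100 µg/mL tamarind xyloglucan, removes the signal. Tamarind xyloglucan lacks fucose, so skip that competition if the antibody recognises a fucosylated epitope.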